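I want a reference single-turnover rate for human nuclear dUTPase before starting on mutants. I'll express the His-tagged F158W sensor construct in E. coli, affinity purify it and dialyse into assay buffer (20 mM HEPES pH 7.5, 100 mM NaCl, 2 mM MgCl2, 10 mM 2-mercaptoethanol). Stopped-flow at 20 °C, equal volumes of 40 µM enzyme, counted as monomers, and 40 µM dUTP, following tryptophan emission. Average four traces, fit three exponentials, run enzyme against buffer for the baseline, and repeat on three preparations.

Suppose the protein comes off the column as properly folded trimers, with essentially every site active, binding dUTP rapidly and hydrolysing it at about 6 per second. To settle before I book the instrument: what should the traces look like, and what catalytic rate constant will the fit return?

Trp158 lies in the C-terminal arm, which closes over bound nucleotide, so its fluorescence falls when dUTP binds and recovers after hydrolysis and product release. The trimer is held together noncovalently, leaving no intersubunit disulfides for 2-mercaptoethanol to break. Mixing gives 20 µM each of sites and dUTP, well above the roughly micromolar Kd, so most substrate binds promptly and turns over once.

Expect a rapid quench, partly lost in the dead time, a smaller decline as the site closes, and then recovery towards the enzyme-only baseline. Recovery should have a half-time near 0.12 seconds, so record for about a second. That slowest exponential will return a catalytic rate constant of about 6 per second.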